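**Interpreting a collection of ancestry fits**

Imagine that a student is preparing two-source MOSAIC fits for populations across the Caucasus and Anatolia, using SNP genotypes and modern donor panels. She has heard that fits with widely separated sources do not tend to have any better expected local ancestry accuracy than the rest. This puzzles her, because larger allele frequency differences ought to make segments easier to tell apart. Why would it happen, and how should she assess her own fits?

What she has heard is correct. Across real human MOSAIC fits, knowing the Fst between sources tells one next to nothing about expected accuracy. A statistic called Rst, the contrast in how the panels relate to the two sources, has a modest association with it.

The reason is unsettled. MOSAIC recognises ancestry through donors, and in simulations closer donors raise accuracy even when source divergence stays the same. One possible explanation is thus that real panels are often about equally related to both sources. However, a poor fit that blurs the sources could also produce low Rst, so a low value does not prove that the panels are at fault.

She can assess her fits without resolving this.

1. She assigns segments to their likeliest ancestry to recover partial sources a and b, leaving out fits whose minor ancestry is too scant for Fst estimation.
2. She computes Weir–Cockerham Fst, F, between a and b and between each of them and every panel p. She uses per-site counts and divides the summed numerators by the summed denominators.
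3. She takes Rst as the panel average of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). A panel equally distant from both sources contributes zero, however far apart they are.
4. From haploid ancestry probabilities X at G positions, she finds E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] and averages across ancestries. This is an optimistic guide to true accuracy, and its optimism varies with Rst.
5. Where Rst is comparatively low, she asks whether both sources share a nearest panel, whether another dating method agrees, and whether fewer sources would suffice. She then simulates the event, withholding the sources, and watches whether Rst and true accuracy both decline as donors worsen. If the evidence implicates her panels, she tries closer ones first.

She should report all three statistics and base her trust on Rst and E[r²] together.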